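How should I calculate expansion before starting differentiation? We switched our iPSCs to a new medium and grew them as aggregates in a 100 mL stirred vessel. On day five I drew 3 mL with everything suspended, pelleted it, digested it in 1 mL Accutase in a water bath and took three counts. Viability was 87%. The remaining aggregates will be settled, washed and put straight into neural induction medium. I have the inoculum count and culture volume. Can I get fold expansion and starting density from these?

Yes, those measurements are enough, and the ordinary calculation applies.

The time to worry about counts after a medium switch is when aggregates are broken into single cells by stirring in enzyme inside the vessel. That step uses a small volume at high speed and can destroy a large share of the cells, possibly because the medium affects their tolerance of shear. Viability misses the loss because destroyed cells are never counted. Your aggregates go into induction whole, and your counting sample was digested in a tube. There is no stirred dissociation whose recovery needs measuring.

Work through it like this:

1. Average your three viable counts, allowing for any dye dilution that the counter has not already corrected. Check that they agree reasonably and that the images show mostly single cells.
2. Divide the average by three, since cells from 3 mL of culture ended up in 1 mL. If you added medium after digestion, multiply the average by the final sample volume and divide by 3 mL instead. This gives viable cells per mL of culture.
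3. Multiply that density by the culture volume just before sampling. Divide by the number of viable cells inoculated to get fold expansion.
4. Multiply the same density by the volume left after sampling to get the number of cells available for induction.
5. Divide that number by your induction volume to get the starting density. If your protocol specifies a density, adjust the volume within the vessel's working range, or transfer the appropriate fraction of the well-mixed aggregates.

Let the aggregates settle fully during the wash so that you do not aspirate them, and record their size and appearance as you normally would. Report the result as expansion over this five-day passage, then go ahead with induction.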